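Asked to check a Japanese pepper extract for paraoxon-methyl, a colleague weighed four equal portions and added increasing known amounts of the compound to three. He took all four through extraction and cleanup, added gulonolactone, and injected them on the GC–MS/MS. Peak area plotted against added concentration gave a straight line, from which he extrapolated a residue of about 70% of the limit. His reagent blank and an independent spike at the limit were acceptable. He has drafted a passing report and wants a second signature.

His calculation can be approved. The question for a reviewer is where the slope came from. Had he taken it from solvent standards, this result could conceal an exceedance, since paraoxon-methyl can respond only about half as strongly in a herbal extract, even when both solutions contain gulonolactone. An interaction between protectant and matrix is the suspected reason.

His slope, however, was measured in the pepper extract itself. This is standard addition, in which the original residue and the added compound experience the same conditions. A proportional loss lowers the intercept and the slope by the same factor, leaving their quotient intact.

The review therefore needs only the customary arithmetic. Express the additions in mg/kg of sample, fit area = intercept + slope × added concentration, and divide the intercept by the slope to obtain the residue. His straight line, clean blank and successful check spike support that extrapolation. Sign the report with its usual uncertainty statement, and apply no further recovery factor, since that would overstate the residue.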